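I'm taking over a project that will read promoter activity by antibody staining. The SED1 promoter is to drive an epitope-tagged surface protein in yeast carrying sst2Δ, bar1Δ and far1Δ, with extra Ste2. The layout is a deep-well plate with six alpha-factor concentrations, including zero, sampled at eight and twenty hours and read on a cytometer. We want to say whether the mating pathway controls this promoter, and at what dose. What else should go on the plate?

The essential addition is the same tagged protein under a constitutive promoter, in the same host. Alpha-factor increases constitutively displayed protein in these cells by up to about threefold at twenty hours, probably through changes in their size and shape. I could get a handsome dose-response curve from a promoter that the pathway doesn't specifically regulate. Deleting STE12 would abolish that curve too, so it wouldn't settle anything.

First, I'll run a pilot with the SED1 strain, a PGK1-driven version and an untagged strain. Each gets triplicate wells at zero and the top concentration, sampled at both times and stained identically.

Second, I'll record single-cell fluorescence and SSC-A, then subtract the signal of untagged cells from the corresponding treatment and time.

Third, I'll inspect PGK1. If its staining is unchanged, I can proceed without correction. If it increases, it needs wells at all six concentrations and both times, since the size of the boost varies. One control at the top dose cannot stand in for the whole plate.

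Fourth, dividing by side scatter may flatten a rising control. I'll calculate N = fluorescence/SSC-A for every cell, take the median per well, and form N(treated)/N(untreated) within each time point. I'm looking for PGK1 values near one across the concentration range.

Fifth, if PGK1 still slopes, I'll try the raw SED1 fold change divided by the raw PGK1 fold change in each condition, as the two constructs presumably receive a similar boost.

Finally, I'll set aside cell pellets for reporter mRNA, which I'll want for any modest change in either direction. A flat raw SED1 curve beside a rising control could be concealed repression.

The report will carry both raw and corrected curves. I'll assign an effective dose only if SED1 separates from PGK1, with transcript support for a small effect, and I'll build the PGK1 strain before filling the plate.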